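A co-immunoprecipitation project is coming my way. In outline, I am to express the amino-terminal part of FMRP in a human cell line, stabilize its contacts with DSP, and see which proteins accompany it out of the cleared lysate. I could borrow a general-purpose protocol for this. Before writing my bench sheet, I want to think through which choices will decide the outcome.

Setting DSP to about 10 µM matters more than anything else on the sheet. A general protocol will say 0.5–1 mM, and in a cultured human line that leaves most of this fragment in the pellet. I would throw away my bait before adding the antibody, and no amount of extra beads would bring it back. At 10 µM it stays largely in solution, and known partners come down with it.

The rest is routine. I'll give washed cells 30 minutes with DSP in PBS at room temperature, followed by 15 minutes with 20 mM Tris, pH 7.5. Then I'll extract in ice-cold 1% NP-40 buffer with protease inhibitors, centrifuge, and put the supernatant on the beads.

I was also asked to stabilize contacts, and it is an open question how much stabilizing so little DSP does. A parallel pull-down without it will show whether I can credit the crosslinker for any partner. My sheet will specify 10 µM for the main samples, with one untreated dish carried alongside each replicate.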